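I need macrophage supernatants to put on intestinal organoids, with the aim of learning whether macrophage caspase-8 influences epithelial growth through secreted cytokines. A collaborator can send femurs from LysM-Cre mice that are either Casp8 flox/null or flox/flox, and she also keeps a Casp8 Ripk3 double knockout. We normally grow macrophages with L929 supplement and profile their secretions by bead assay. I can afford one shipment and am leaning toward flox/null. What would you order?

Ask for the flox/flox LysM-Cre femurs, plus Cre-negative littermate bones, and buy recombinant M-CSF before they arrive.

Flox/null sounds more efficient, but efficiency may be its weakness. One recombination can strip a progenitor of caspase-8 before it can survive without it, so your supernatant could come largely from cells that dodged deletion. Having two copies to excise may buy time. The double knockout avoids necroptosis, but losing RIPK3 also removes much of the altered secretion you hope to transfer.

Grow the marrow in complete DMEM with 100 ng/mL M-CSF, omitting both L929 supplement and necrostatin-1. Plate equal numbers on day 6 and stimulate with 10 ng/mL LPS on day 7. Harvest medium at 3, 6 and 12 hours. Assay LDH with the cytokines, since material from dying cells could affect organoids, and include a cell-free LPS medium control.

Not every lab gets the same outcome, and the separate contributions of genotype and dose are unknown. Adopt both, and confirm yield and deletion by cell counts, PCR and immunoblot before committing organoids.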